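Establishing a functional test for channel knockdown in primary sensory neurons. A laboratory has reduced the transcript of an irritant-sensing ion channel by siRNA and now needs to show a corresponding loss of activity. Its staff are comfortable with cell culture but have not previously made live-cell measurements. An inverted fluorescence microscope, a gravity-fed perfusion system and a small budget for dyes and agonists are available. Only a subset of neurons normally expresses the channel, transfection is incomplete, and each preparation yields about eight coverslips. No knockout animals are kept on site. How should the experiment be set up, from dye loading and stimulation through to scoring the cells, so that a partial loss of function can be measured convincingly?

Use single-cell calcium imaging, comparing targeting and non-targeting siRNA within each preparation.

1. Allocate four coverslips to each, include a fluorescent transfection marker spectrally separate from the dye, and image blind at 48 to 72 hours.
2. Load with 2 to 3 µM Fluo-4 AM and 0.02% Pluronic for 30 minutes, then wash for 20. Fura-2 is better if 340/380 nm excitation is available.
3. Perfuse at about 2 mL/min, imaging every two seconds with minimal light. Use one field per coverslip, because responses desensitise.
4. Record a minute of baseline, then vehicle, then agonist for 60 seconds. For TRPA1, start near 30 µM allyl isothiocyanate. Pilot for a submaximal concentration, since saturation hides partial knockdown.
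5. Wash for five minutes and finish with 50 mM KCl to identify viable neurons.
6. Predefine responders, for example as exceeding both 20% above baseline and five baseline standard deviations. Report responder percentage and amplitude across all KCl-positive, marker-positive neurons, because scoring only responders discards the best knockdowns.

Aim for 100 such neurons per condition in each of four or five preparations, treating preparation as the replicate. In place of a knockout, confirm specificity with a selective antagonist (A-967079 for TRPA1) and a second siRNA. If transcript falls but function persists, allow another day or two for protein turnover.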